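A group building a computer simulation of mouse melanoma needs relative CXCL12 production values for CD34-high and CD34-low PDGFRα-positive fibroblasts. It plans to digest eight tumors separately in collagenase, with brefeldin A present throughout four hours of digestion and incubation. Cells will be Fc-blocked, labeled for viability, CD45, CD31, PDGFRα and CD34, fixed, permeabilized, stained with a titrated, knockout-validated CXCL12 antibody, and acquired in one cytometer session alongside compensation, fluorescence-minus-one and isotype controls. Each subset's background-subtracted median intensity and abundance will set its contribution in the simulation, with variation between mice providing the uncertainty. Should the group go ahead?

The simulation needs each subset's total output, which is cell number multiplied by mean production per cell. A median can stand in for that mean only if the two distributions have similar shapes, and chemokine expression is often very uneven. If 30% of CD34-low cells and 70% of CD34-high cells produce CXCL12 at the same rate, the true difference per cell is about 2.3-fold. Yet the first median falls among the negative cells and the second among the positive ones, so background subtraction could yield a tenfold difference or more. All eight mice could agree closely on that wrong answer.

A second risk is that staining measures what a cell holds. Could a cell that makes little CXCL12 still stain brightly and pass every control? This chemokine binds receptors and surface heparan sulfate, so a fibroblast can carry protein made by its neighbors. Brefeldin A does not remove that protein, and digestion cannot be assumed to clear it. Staining after permeabilization counts both surface and internal pools, and neither isotypes nor knockout validation would object, because both are real CXCL12. If one subset captures more, its production would be overstated in all eight mice. The size of that bias has to be measured.

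The group should change the plan by splitting each digest, staining one aliquot for CXCL12 while intact and cold and the other after permeabilization, each with its own background control. Total minus surface signal, using arithmetic means for the reason above, approximates the internal pool. Because internal protein may have been endocytosed, they should also check Cxcl12 transcripts in the sorted subsets. Internal signal, weighted by abundance, should enter the simulation only where the transcripts agree.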